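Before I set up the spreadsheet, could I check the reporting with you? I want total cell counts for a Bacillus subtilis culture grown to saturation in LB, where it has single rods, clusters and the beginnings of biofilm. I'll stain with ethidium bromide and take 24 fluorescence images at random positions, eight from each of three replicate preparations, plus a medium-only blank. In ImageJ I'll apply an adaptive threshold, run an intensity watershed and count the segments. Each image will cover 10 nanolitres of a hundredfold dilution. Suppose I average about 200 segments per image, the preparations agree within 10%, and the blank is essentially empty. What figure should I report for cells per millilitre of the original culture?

I'd report 2 × 10⁹ segmented objects per millilitre, and label it a probable underestimate of total cells. The conversion is straightforward: 200 objects in 10 nanolitres is 2 × 10⁷ per millilitre, and the dilution multiplies that by 100.

What I hesitate over is whether one segment equals one cell. An intensity watershed needs a dip in brightness between neighbours. Rods joined end to end may show little dip, and cells stacked in a biofilm fragment may show none. Your culture already contains aggregates, and dilution won't reliably break up those held together by matrix.

Would that be enough to matter? As an illustration, if just 20 of your 200 segments each held six cells, the true count would be 300, or 3 × 10⁹ per millilitre. Uneven staining can split some single rods in two, but I wouldn't trust those errors to cancel. The 10% agreement doesn't settle it, since all three preparations would share the merging, and the blank only rules out background objects.

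I can't get a correction factor from these numbers. I'd overlay the outlines on several fields and count cells within the segments by eye, using z-stacks for thick clumps. Then I'd disperse an aliquot by mild sonication, check that the cells remain intact, and recount. Once the fields are mostly single rods and the count has levelled off, that is the figure to enter as cells per millilitre.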